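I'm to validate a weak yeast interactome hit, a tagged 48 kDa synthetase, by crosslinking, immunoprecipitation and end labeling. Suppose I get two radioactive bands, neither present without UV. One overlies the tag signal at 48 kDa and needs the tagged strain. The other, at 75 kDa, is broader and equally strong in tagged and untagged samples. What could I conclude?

The obvious objection is direct phosphorylation of the protein, but that would show without UV as well.

I do hesitate over accepting one band and rejecting another by appearance, since real but unusual cases get lost that way. Modelers can discard their best drug-screening receptor because its ligand sits in an unfamiliar pose. My version would be throwing out a minor, slow form of the synthetase that binds RNA well.

For that, though, the 75 kDa signal would have to come from protein recovered through the tag. It is just as strong with no tag present, so I have grounds other than size for rejecting it. I would call it background, score the 48 kDa band, and report support for RNA binding.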